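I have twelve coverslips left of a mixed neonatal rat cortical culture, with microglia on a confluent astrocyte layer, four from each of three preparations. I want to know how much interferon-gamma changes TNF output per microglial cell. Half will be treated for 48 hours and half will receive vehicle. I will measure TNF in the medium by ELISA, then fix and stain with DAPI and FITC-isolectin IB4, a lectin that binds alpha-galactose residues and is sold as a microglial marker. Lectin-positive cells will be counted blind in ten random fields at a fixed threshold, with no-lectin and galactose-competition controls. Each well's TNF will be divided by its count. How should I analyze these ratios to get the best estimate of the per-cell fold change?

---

The statistics look simple enough, since you have three independent preparations and can compare treatments within each. Before settling on that, though, let's see whether the ratio means the same thing in both arms.

Interferon-gamma could change microglial number, but that is why you are dividing, although an endpoint count only approximates the population over 48 hours. Astrocytes could contribute TNF, but microglia are usually the dominant source in these cultures, so that mainly qualifies the wording. Ten random fields counted blind should add noise without favoring either arm.

The stain worries me more. You are counting cells whose surface sugar gives a signal above a fixed threshold, and I know as background biology that IB4 labeling varies with microglial activation and can be weak in resting, ramified cells. Those are just the cells you tend to get on an astrocyte layer. Interferon-gamma could therefore make existing microglia brighter or more compact, and easier to count. If you detected half of them in vehicle and nearly all after treatment, a true fourfold rise per cell would read as about twofold. Your controls would still pass, because they establish that binding is sugar-specific without showing that every microglial cell is detected. DAPI alone cannot rescue the count among all those astrocyte nuclei.

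I can't say how large this bias would be, but it is plausible enough that I wouldn't spend the last coverslips on IB4 alone. Add an antibody to the nuclear myeloid factor PU.1 at the same staining step and use positive nuclei as your denominator, checking that they stand clearly above background in both arms. The fraction that is also IB4-positive will show whether the lectin would have misled you.

Then assign two coverslips per preparation to each arm, take the log of TNF per PU.1-positive cell, and calculate the treated minus vehicle mean within each preparation. Average those three differences and back-transform, using a t interval with two degrees of freedom. Report that geometric mean fold change alongside all three individual values.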